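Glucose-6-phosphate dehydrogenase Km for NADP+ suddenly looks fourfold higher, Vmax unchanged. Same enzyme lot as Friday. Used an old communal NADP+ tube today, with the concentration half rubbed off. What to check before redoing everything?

Check the NADP+ concentration first. A stock at a quarter of the assumed strength would give exactly this result, whether it was misread or has degraded.

1. Dilute it to a nominal 50 µM and read A260 against buffer. Expect 0.90 in a 1 cm cuvette, using 18.0 per mM per cm. About 0.23 would explain the whole shift.
2. Measure usable NADP+ even if that looks right, because breakdown products also absorb at 260 nm. Mix a nominal 100 µM with 2 mM glucose-6-phosphate and plenty of enzyme in assay buffer, and let A340 plateau. It should rise by 0.62, whereas about 0.16 means only a quarter is there.
3. If the endpoint is right, compare fresh NADP+ with the old tube at a concentration near Friday's Km. A slower rate with the old stock suggests a competitive inhibitor, so replace it. If both are slow, check the dilution arithmetic, buffer pH, salt and glucose-6-phosphate concentration against Friday's.

If the stock is simply dilute, multiply today's concentrations by the measured fraction and refit, with no need to repeat the series. If A260 is normal but the endpoint is low, rerun with fresh material, since breakdown products can inhibit. Keep your own calibrated aliquots at −20 °C, and avoid alkaline storage buffers, in which NADP+ degrades.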